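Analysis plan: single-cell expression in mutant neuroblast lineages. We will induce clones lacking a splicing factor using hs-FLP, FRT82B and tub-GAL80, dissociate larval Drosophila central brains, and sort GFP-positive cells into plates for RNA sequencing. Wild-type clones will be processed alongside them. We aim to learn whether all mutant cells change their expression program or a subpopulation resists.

A GFP gate also collects heterozygous lineages whose neuroblasts have heritably shut off tub-GAL80, and these could masquerade as a resistant cluster. We will therefore place a ubiquitous, GAL4-independent RFP distal to the FRT on the GAL80 arm and record its intensity for each sorted cell. Only GFP-positive, RFP-negative cells will count as mutant, with calls fixed before clustering and exclusions reported. Missing GAL80 reads cannot establish genotype, since both classes lack them. To measure background, we will count labeled neuroblast lineages per lobe in intact, unshocked siblings, including zeros.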